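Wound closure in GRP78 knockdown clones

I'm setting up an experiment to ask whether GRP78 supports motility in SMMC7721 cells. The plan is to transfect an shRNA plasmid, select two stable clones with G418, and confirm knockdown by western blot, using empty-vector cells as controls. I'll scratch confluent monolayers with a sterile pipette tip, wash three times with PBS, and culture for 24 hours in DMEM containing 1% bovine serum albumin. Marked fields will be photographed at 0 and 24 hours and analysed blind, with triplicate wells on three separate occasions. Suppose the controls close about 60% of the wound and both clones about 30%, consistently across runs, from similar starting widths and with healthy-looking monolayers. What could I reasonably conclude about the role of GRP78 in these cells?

Let's follow the cells from the scratch to the final photograph. We remove a strip, and three washes carry off loose cells that might otherwise settle in the gap, along with most of the serum. The remaining cells can then move, spread, divide or detach, and our number records the net area they cover.

Could division explain the difference? GRP78 knockdown can slow growth, but we start with confluent cells and give them only 24 hours in albumin without serum. Some will finish a cycle already under way, so division won't be zero. To explain the result, though, the extra divisions in controls would have to supply half of all their closure. That is unlikely under these conditions, and a modest contribution would leave the conclusion intact. EdU labelling at the edge could put a number on it.

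Could we be losing knockdown cells instead? GRP78 helps cells survive stress, including serum withdrawal. However, enough death to halve closure should show up as rounding, detachment or holes, and our monolayers look healthy. Similar starting widths also mean that the percentages represent comparable distances travelled.

Then we go back to where the cells came from. A single clone might be slow by chance, but two behaving alike makes that much less likely. They do share a hairpin, so an off-target effect remains possible, although nothing here particularly points to one. A second hairpin or an shRNA-resistant rescue would secure the attribution.

With knockdown confirmed, we can reasonably conclude that GRP78 supports motility in these SMMC7721 cells, with its depletion roughly halving wound closure over 24 hours in serum-free medium. Reduced migration is the likeliest explanation. The assay does not tell us the mechanism or establish an effect on invasion.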